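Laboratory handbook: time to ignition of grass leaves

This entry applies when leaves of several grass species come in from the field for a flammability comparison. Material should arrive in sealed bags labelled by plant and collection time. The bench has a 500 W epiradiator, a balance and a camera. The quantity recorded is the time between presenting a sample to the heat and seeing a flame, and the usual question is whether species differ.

1. Mount 2-mm wire mesh about 1 cm above the disc, and put all samples on it. This step matters most. Fine leaves touching the disc can flame instantly, erasing species differences that neither replication nor a faster camera is likely to recover.
2. Check for 370–400 °C at the unloaded mesh with a thermocouple, under a steady vertical airflow of 0.1 m/s. Wattage alone does not tell you the conditions at the sample.
3. Divide each plant's leaves into two lots. Keep one sealed and use it within 48 hours. Weigh the other, dry it at 70 °C for at least 48 hours, and reweigh it. Both are needed because fresh rankings may largely reflect water content.
4. Cut 2-cm segments and weigh out 0.2 g per run. Smaller loads may not ignite, and larger loads bring in the effect of pile height.
5. Pilot the two extremes, thin and dry against thick and wet, because these settings have not been widely verified. Raise the mesh for immediate ignition and lower it for smouldering. Fix it once everything flames and the shortest delay spans many frames and clearly outlasts placement.
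6. Set replication from the pilot variance, since scatter depends on your material and apparatus.
7. Record at 25 frames per second and count from placement to first flame. Each frame is 0.04 s, which is adequate for the expected delays of about 1–4 s.
8. Calculate moisture content as (fresh mass − dry mass)/dry mass. Subtract the dry delay from the fresh delay to see what the water contributes.
9. Inspect the distribution before comparing species. A cluster at the timing limit suggests that the heating was still too strong.
10. Report sample position, temperature and ignition source, because delays are comparable only when these match. An overall species difference does not establish a strict ranking or predict how whole plants burn.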